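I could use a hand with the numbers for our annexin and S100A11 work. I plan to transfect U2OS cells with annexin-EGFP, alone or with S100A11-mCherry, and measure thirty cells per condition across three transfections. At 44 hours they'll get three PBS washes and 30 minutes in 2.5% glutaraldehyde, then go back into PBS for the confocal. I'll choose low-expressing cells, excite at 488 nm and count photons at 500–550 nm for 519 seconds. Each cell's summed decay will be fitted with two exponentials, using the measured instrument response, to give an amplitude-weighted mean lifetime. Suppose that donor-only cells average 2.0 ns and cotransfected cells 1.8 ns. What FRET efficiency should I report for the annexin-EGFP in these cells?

The arithmetic gives 1 − 1.8/2.0 = 10%, provided the photons come from EGFP. Your detector counts everything emitting at 500–550 nm, however, and unquenched 2.5% glutaraldehyde makes cells strongly fluorescent there under 488 nm excitation. In low-expressing cells, that background could rival EGFP. Two exponentials won't separate it from free and quenched donor, and amplitude weighting emphasises its short components. Your 2.0 ns baseline is already below EGFP's usual 2.4 or so, although fixation itself can also shorten that.

Consider what you could see with no FRET at all. As a rough illustration, mixing 2.4 ns EGFP with 1 ns background gives 2.0 ns at 29% background amplitude and 1.8 ns at 43%. Roughly halving EGFP expression, quite plausible with cotransfection, would produce your whole difference. Equal background in both groups could instead dilute real FRET.

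I wouldn't report a FRET efficiency from these numbers, since the apparent 10% could be too high, too low or entirely background. Measure live cells, or fix with fresh formaldehyde and quench. Confirm that identically treated untransfected and mCherry-only cells contribute few photons, and that bleaching mCherry restores the donor lifetime, before applying the formula.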